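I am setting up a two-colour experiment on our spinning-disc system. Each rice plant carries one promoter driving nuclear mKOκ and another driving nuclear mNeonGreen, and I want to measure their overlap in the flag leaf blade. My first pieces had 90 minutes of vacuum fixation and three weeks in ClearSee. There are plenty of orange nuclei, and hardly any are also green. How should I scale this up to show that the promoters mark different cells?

Orange-only nuclei can arise either because the second promoter is off or because its protein stopped fluorescing during preparation. In rice blades, mKOκ survives ClearSee after 90 minutes of fixation, whereas mNeonGreen is poorly preserved even with scraping or overnight fixation. Good orange signal therefore cannot vouch for the green channel.

Measure overlap in living tissue. Scrape the adaxial side of a wet 4 cm length two or three times with a razor, place it in PBS and mount that side towards the objective. Confirm that your target cells are intact, and use wild type to judge autofluorescence.

Since the extent of loss is uncertain, also fix and clear part of the same leaf and compare shallow nuclei at identical settings. Green that disappears with processing means your existing counts understate overlap.

If you need cleared tissue, rebuild with mTurquoise2, for which 90 minutes suffices, or mClover3, which requires scraping followed by three hours. Use fresh 4% formaldehyde with 0.1% Silwet L-77, breaking and restoring the vacuum five times to begin with and then at 15-minute intervals.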